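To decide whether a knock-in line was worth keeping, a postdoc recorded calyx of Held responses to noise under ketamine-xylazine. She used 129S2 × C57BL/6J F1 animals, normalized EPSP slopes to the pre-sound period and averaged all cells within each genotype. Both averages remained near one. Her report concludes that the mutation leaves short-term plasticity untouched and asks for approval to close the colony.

Retest on pure C57BL/6J at 30–60 days before closing the colony. These hybrids fire about twice as fast in silence, probably leaving their synapses already depressed, so flat responses cannot rule out an effect. Plot each cell's late-burst-to-baseline ratio against its spontaneous rate, and base the decision chiefly on cells below 20 Hz, checking that the genotypes fire at similar rates. Because evidence for the strain difference is thin, first confirm that quiet C57BL/6J controls drop to roughly 60% of baseline.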